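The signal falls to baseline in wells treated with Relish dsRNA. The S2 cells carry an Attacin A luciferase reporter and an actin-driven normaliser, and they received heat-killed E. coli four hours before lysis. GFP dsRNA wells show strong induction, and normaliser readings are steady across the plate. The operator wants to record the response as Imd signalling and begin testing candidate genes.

The usual approach reads Relish dependence as Imd signalling, which can mislead when Spätzle is driving a Drosomycin reporter in S2 cells. That Toll response needs Relish together with Dorsal, despite not needing the upstream Imd components tested, so it must be assigned by comparing MyD88 with Imd or Kenny knockdown. Not all laboratories find this, and anyone using that assay should check it in their own cells.

This plate measures Attacin A after stimulation with E. coli. That is a standard Imd assay, in which Relish is the expected transcription factor. The loss of signal means that the control has worked, and there is no fault to correct.

Record the response as Imd signalling and proceed, keeping Relish as a blocking control. Divide each reporter reading by its normaliser to obtain R, and score candidates as 100 × R(knockdown) / R(induced GFP). Use unstimulated GFP wells to mark full loss of induction. Confirm promising genes in flies, measuring several targets with and without infection.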